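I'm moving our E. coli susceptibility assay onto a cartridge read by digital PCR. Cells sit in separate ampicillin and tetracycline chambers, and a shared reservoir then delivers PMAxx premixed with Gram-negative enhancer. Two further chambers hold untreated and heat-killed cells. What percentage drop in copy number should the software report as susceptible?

Any cutoff chosen now could report ampicillin-resistant cells as susceptible. With enhancer, ampicillin exposure can wipe out their signal, and your drug-free control chambers would still pass. Tetracycline, however, can need enhancer to reveal susceptibility.

Give the enhancer its own feed. For each antibiotic, run known resistant and susceptible strains, exposed and unexposed, with no dye, dye alone and dye plus enhancer. Keep whichever preserves the exposed resistant strain's copies while depleting the susceptible strain's, and include both exposed controls in every run. Evidence is sparse, so validate your eventual cutoffs against broth microdilution.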